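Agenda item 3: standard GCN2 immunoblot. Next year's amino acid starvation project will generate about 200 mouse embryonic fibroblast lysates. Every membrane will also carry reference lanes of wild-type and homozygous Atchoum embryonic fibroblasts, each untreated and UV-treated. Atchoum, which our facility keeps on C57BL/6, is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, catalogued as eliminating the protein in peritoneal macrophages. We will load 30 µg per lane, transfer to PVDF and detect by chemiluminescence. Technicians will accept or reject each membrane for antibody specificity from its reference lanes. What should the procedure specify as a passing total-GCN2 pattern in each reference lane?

A specificity rule requires a positive reference that contains the antigen and a negative reference known to lack it. Wild-type fibroblasts supply the first, with GCN2 near 190 kDa. A 30 µg load, PVDF and chemiluminescence are all suitable, and poor transfer of so large a protein would show up as a weak wild-type band.

UV activates GCN2 by promoting its phosphorylation. A total-GCN2 antibody should recognise both states, although mobility or intensity may shift slightly. Induction therefore cannot be required. The C57BL/6 background gives no reason to expect altered recognition.

The Atchoum allele is less straightforward. It leaves the coding sequence and the essential GT of the splice donor intact, changing only the less constrained sixth position. Such a donor can still support some correct splicing, to an extent that depends on the cell's splicing factors. Exon skipping could also yield a shortened protein, and a small deletion would be hard to resolve at 190 kDa. Undetectable protein in macrophages thus does not establish absence in embryonic fibroblasts, with or without UV.

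This bears directly on acceptance. If the mutant fibroblasts retain protein, a rule demanding blank lanes would reject membranes because the antibody worked. Requiring a fixed reduction would also assume an unmeasured quantity. Yet permitting a band leaves no way to distinguish residual GCN2 from a comigrating cross-reaction, so specificity needs a true null, which costs one additional lane.

Specify a clear band near 190 kDa in both wild-type lanes, with no UV increase required. Record both Atchoum lanes without scoring them, so that a band in either never fails a membrane. Add one validated GCN2 protein-null fibroblast lane, which must lack the band at comparable loading. Residual protein in Atchoum fibroblasts is unproven, but plausible enough to make a blank-lane requirement unsafe.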